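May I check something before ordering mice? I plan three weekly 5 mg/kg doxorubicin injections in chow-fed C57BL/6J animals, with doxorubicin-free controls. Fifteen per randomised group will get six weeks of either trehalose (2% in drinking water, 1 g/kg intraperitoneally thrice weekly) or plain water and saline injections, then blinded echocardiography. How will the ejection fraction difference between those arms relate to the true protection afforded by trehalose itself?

Let's imagine we finish with a better ejection fraction in the trehalose arm, the doxorubicin-free controls look normal, and yet we have credited the wrong thing. Those controls would miss anything that helps only a sick mouse, so we should look at what comes along with the trehalose.

The first candidate is food, since doxorubicin makes mice eat less and lose weight. A mouse drinking roughly 4 mL daily gets 80 mg of trehalose, and the injections add about 10 mg per day on average. Together that is about 0.35 kcal against a normal intake of roughly 10 to 12 kcal, or 3%. Even if drinking doubled while eating halved, we would be supplying only a little over a tenth of intake. To mimic cardioprotection, the supplement would have to substantially relieve wasting, which is unlikely at this dose.

The second is fluid, because ejection fraction depends on loading and mice may drink more of mildly sweet water. But both arms drink freely, both receive injected fluid, and the kidneys will excrete a modest surplus. Each injection contains only about 25 mg of sugar, so any osmotic shift should be small and brief. We would need a sustained difference in circulating volume at imaging, which is improbable weeks after the last doxorubicin dose. Scanning at least a day after an injection avoids the transient, and body weight and end-diastolic volume would flag a lasting imbalance.

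So we should expect the ejection fraction difference between the two doxorubicin arms to be a fair estimate, within sampling error, of the protection this trehalose regimen gives to systolic function. Neither calories nor fluid should inflate it appreciably, and you can order the mice as planned. A comparator sugar would matter only for the further claim that other sugars cannot do the same.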